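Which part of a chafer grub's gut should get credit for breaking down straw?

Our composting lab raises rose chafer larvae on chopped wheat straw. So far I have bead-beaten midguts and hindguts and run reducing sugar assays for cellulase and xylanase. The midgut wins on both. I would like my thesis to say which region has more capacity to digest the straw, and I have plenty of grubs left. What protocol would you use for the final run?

**Best answer:** Take the contents out before you bead-beat anything. Straw in the midgut is held inside the peritrophic membrane, while enzymes in the wall probably just finish off soluble fragments. Those enzymes can make up most of a midgut homogenate's activity. Since hindgut activity tends to be luminal, including walls can flip the winner, however you normalize.

1. Weigh the grubs, using two per replicate if material is scarce. Cut out the midgut, anterior hindgut, and posterior hindgut.
2. Give each piece its own dish with about 100 µL of cold buffer at its luminal pH.
3. Cut it open lengthwise, including the midgut's peritrophic membrane. Rinse gently, because scraping contaminates the contents with epithelium.
4. Collect the liquid and all straw in one tube and the wall in a second. Now bead-beat them.
5. Spin at 20,000 × g for 10 minutes at 4°C and save the supernatant.
6. Wash the pellet with protease inhibitor solution, extract with mild lysis detergent for 10 minutes on ice, and spin again. Particles may carry about half of a compartment's luminal activity.
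7. Assay both extracts at the regional pH with matching blanks. Keep the substrate consistent, since carboxymethylcellulose mainly reports endoglucanase and may behave differently from microcrystalline cellulose.
8. For each extract, calculate (µmol reducing sugar per minute) × (extract volume/assayed volume)/(total mass of the pooled grubs).
9. Add the two extracts, then the two hindgut parts. Compare luminal totals within replicates. Show walls and single compartments as well, because a hindgut lead may depend on that summing.

Run intact segments from extra grubs alongside. If contents plus wall fall well short of them, suspect handling losses.

Support for a flipped ranking is limited, and some insects have mostly luminal midgut cellulase. Calculate contents/(contents + wall) for each region, since similar fractions would vindicate your first ranking. Finally, call the result capacity. Actual digestion also depends on retention time, and these assays say nothing about lignin.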